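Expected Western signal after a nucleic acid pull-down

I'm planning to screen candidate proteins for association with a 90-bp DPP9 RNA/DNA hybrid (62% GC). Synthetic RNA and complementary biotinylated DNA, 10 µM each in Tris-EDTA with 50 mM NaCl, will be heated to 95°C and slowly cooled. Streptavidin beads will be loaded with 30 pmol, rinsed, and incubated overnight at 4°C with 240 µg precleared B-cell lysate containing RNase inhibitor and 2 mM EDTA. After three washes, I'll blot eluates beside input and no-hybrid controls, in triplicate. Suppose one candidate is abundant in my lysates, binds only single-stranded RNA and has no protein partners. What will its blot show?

Expect a strong band in the input and little or none in the hybrid eluate, comparable to the no-hybrid control in all three replicates.

The protein could be enriched if the beads carried appreciable single-stranded RNA, and a nominally equimolar annealing can leave some RNA unpaired. However, only the DNA is biotinylated, so leftover RNA is rinsed away before the lysate is added. Any trace remaining in solution has no anchor to carry the protein through three washes. The RNA retained on the beads is there because it has paired with its full complement, and slow cooling at 10 µM strongly favours that complete duplex over hairpins.

A 90-bp hybrid with 62% GC will stay paired overnight at 4°C, and momentary fraying at its ends offers little to bind. EDTA also suppresses magnesium-dependent RNase H and helicases that could disrupt it. With no exposed RNA to bind and no partner to bridge it to the hybrid, this candidate should score as negative, although its abundance may produce a faint background band in both bead lanes.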